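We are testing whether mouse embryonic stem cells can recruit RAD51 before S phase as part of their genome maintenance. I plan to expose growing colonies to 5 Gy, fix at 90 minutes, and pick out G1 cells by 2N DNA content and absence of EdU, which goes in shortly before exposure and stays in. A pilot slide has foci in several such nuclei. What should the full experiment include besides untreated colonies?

The most important addition is a parallel culture that cannot divide. Stem cells have a short G1, so many cells in that phase at 90 minutes may have been in G2 or mitosis during exposure. They could carry damage through division and still pass both your filters, having finished replication before EdU arrived.

1. Set up four groups: sham plus vehicle, sham plus nocodazole, irradiated plus vehicle, and irradiated plus nocodazole.
2. Use the lowest nocodazole concentration that accumulates mitoses and eliminates anaphases and telophases in shams, trying 50 ng/mL first. Treat from one hour before exposure until fixation.
3. Exclude EdU-positive, mitotic and 4N cells. Aim for 200 G1 nuclei per group in each of three experiments. The block will deplete G1, so image extra fields and treat too few cells as inconclusive.
4. Subtract each sham from its irradiated partner, and verify that S/G2 foci survive the drug.

Persistence supports recruitment in G1, disappearance points to inherited damage, and a partial decline suggests both. Evidence for this control comes from one fibroblast line, so check by live tracking if you can.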